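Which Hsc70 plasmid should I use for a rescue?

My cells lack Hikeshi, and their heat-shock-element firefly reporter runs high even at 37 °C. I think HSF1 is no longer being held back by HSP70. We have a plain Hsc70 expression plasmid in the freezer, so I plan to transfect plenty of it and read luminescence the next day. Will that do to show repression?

Best answer: Add a classical nuclear localization signal first. Hikeshi is the carrier that takes Hsc70 into the nucleus, where most HSF1 sits, and extra expression does not replace it. The added signal gets Hsc70 in through importin-α/β.

Your freezer plasmid may well make the wells brighter. Its product stays mainly in the cytoplasm with firefly luciferase, an unstable HSP70 client. Light scales with synthesis rate times active enzyme lifetime, so protecting the enzyme could raise the reading with no change in transcription. That explanation is untested, and the rise is known from only one knockout cell type, so check your own.

Titrate nuclear, untargeted and export-tagged Hsc70 side by side, image them, and restore Hikeshi as a separate rescue. At each dose, divide by the same firefly variant expressed constitutively in parallel wells. To detect stabilization, give constitutive wells 25 μg/ml cycloheximide for two hours and compare treated/untreated light with and without Hsc70. Claim repression only if HSF1-dependent transcripts such as HSPA1A fall along with the light.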